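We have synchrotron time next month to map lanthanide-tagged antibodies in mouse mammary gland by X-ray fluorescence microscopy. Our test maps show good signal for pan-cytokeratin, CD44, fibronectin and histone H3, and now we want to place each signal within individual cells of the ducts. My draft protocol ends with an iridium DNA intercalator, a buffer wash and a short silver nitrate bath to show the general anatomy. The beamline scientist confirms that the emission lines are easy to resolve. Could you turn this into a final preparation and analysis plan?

The most important change is to remove the silver bath. Following an iridium intercalator with silver nitrate, even at 10 µM, can precipitate the two metals together. Your detector would resolve their lines correctly and record both in every flake. You could then mistake flakes for nuclei, and ignoring the silver map would do nothing to repair the iridium map.

**At the bench.** When the antibody incubation ends, give the sections two washes in Tris-buffered saline. Stain with the intercalator for ten minutes and wash once more in that buffer for five minutes. Remove salts with a quick dip in doubly distilled water, then let the sections dry overnight at room temperature.

**For the anatomy.** Your cytokeratin, CD44 and fibronectin maps supply cytoplasm, membranes and matrix. For each map, call the 0.5th percentile L and the 99.5th percentile H, and convert each pixel intensity I to (I − L)/(H − L). Clip to the range zero to one and average the maps that stain well. Make sure the result covers the ducts, then pair it with iridium for segmentation.

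**Before interpreting cells.** Overlay iridium and histone H3, which should mark the same nuclei, and inspect the counterstain maps for coincident specks. Compute Pearson correlations of mean intensities per cell, returning to the images to explain any surprises.

**After scanning.** You can stain the same section with hematoxylin and eosin and align the photograph with your maps. Eosin may be paler where you scanned intensively.

The flaking is known from bench experience, with no established mechanism or safe dilution, and chloride removal is unproven. Should silver become essential, try each stain separately and both together on spare sections, with a water wash before roughly 10 µM silver. Require an intact nuclear pattern and no flakes, because silver can outline cells even when deposits are present.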